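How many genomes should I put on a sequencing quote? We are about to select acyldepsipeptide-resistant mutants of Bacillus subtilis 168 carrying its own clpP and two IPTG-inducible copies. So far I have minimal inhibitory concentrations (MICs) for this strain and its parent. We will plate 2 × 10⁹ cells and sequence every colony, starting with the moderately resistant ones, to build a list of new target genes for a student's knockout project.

Budget mainly for sequencing the three clpP loci, and don't make the student's project depend on new genes.

Expected colonies equal cells plated times resistance frequency. Until a pilot shows otherwise, use the single-copy value. At 10⁻⁶, that means about 2,000 colonies. A small order assumes that all three copies must fail, but ClpP works as two stacked rings. A missense subunit that assembles badly can tie up normal subunits in inactive complexes, so one mutation can suffice.

Moderate resistance is also a poor guide to novelty. The drug induces the native promoter, which can far outproduce both inserts. High MICs therefore suggest native mutations, while intermediate MICs suggest mutated inserts. Estimate each locus's share by blotting both strains with and without IPTG, each with and without drug.

These expectations have a narrow experimental basis, so pilot independent cultures beside the parent at 10⁷ to 10⁸ cells per plate. Sequence each copy and its promoter separately in isolates from each MIC class. Order genomes only for those with everything intact, and expect few or none.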